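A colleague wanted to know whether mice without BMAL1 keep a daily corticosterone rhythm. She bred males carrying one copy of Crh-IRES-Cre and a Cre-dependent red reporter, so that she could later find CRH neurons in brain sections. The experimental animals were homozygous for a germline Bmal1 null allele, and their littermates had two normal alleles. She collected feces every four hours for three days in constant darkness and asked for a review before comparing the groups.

Her design is sound. A single Crh-IRES-Cre copy becomes a problem when it must delete floxed Bmal1, because paraventricular CRH neurons can retain the protein and corticosterone stays rhythmic. That calls for two copies and homozygous Cre-only controls, although results vary between labs and staining should decide.

Here, the germline null removes BMAL1 from every cell regardless of recombination. Cre only switches on a label. She should keep it heterozygous, compare each mouse's amplitude and peak timing between groups as planned, and attribute any difference to body-wide loss of BMAL1.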